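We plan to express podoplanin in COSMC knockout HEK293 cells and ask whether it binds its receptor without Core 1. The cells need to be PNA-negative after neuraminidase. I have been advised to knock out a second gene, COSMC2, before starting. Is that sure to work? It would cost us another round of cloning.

Yes. In HEK293, adding a COSMC2 knockout abolishes the weak PNA staining that persists when only COSMC is gone. Skip it and that staining stays, probably marking real Core 1 that could contribute to receptor binding.

Because the two genes closely resemble each other, make sure your guides and genotyping primers discriminate between them. Confirm each locus, then stain neuraminidase-treated cells beside wild type and a no-lectin sample. Describe Core 1 in a negative clone as "undetectable by PNA," which is what the assay supports, and express podoplanin in that clone.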